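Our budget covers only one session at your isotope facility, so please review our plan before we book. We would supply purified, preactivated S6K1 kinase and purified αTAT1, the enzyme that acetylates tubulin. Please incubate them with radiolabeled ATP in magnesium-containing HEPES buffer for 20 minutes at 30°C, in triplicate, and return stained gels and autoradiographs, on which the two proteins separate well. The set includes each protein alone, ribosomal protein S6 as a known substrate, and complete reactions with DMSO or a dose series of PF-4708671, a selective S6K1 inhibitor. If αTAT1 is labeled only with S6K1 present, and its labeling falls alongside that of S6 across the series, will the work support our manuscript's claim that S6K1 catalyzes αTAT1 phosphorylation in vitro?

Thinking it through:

A radioactive band at the position of αTAT1 first has to belong to αTAT1. S6K1 may phosphorylate itself, but the proteins separate well, and the kinase-only lane will show any labeled fragment or impurity running at that position. Aligning the autoradiograph with the stained gel settles the assignment.

I next wonder whether αTAT1 could acquire label without S6K1. It binds acetyl-CoA, which contains an adenine nucleotide, but any noncovalently held ATP would be lost on a denaturing gel. A kinase carried along in the αTAT1 preparation would label it in the αTAT1-only reaction, which the proposed outcome excludes.

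The more serious possibility is another kinase in the S6K1 preparation, perhaps one used to activate it. That would also make labeling depend on adding S6K1. However, such a contaminant should keep working as PF-4708671 shuts down S6K1, so S6 labeling would fall while αTAT1 labeling persisted. For both to decline together, the contaminant would need a similar sensitivity to a selective inhibitor across the series. No inhibitor is perfectly specific, but that coincidence is remote. Because the S6K1 is already active, the drug is testing its catalysis directly, and the DMSO reaction accounts for the solvent.

Could the conditions conceal real phosphorylation? Magnesium, HEPES and 20 minutes at 30°C are ordinary kinase conditions, radiolabel is sensitive, and S6 will confirm that the enzyme works on the day. Sensitive detection does mean that a band could represent a small fraction of the αTAT1, but the claim makes no assertion about efficiency, sites or what happens in cells.

Yes, I am confident that this result, reproduced across the triplicates, would support the statement that S6K1 catalyzes αTAT1 phosphorylation in vitro. The controls already cover the credible alternatives, so go ahead and book the session as planned.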